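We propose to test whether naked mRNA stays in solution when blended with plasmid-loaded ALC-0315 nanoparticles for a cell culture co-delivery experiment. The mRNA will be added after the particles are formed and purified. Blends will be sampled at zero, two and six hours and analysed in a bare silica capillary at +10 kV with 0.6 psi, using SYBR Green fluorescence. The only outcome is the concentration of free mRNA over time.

Each trace arises as pressure, electroosmotic flow and electrophoresis together carry stained material past the detector. A species can be integrated separately when it arrives apart from its neighbours. At these settings that fails for free plasmid, which travels with the main particle peak and calls for a coated capillary at reversed polarity. Our analyte, however, is free mRNA, which gives its own signal beside DNA-loaded particles. Normal polarity therefore suits the question, and it also preserves the profile of particle subpopulations.

1. We will use a 50 µm bare silica capillary, 40 cm long with 30 cm to the detector. The running buffer will be 25 mM Tris at pH 8.0 with 1:10,000 SYBR Green, prepared with RNase-free reagents.

2. Each aliquot will receive 10% v/v of 1:100 SYBR Green. Staining time and injection settings will be held constant, and all runs will use +10 kV with 0.6 psi.

3. We will run mRNA alone and particles alone to locate their signals and set the integration window. A buffer blank will define the background.

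4. We will prepare a standard series of the same mRNA in the formulation buffer, covering the expected concentrations. Since a distinct signal does not by itself guarantee an accurate number, we will also add two known amounts of mRNA to the blend, run them immediately, and check that the signal grows accordingly.

5. At each time point, we will convert the mRNA area to a concentration and correct for dilution. We will not use its share of the total area, because free RNA and packaged DNA do not fluoresce equally.

6. For each independently prepared blend, the percentage remaining will be 100 × the free mRNA concentration at that time ÷ the concentration at time zero.

The time course will go ahead in bare silica at normal polarity, as proposed.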